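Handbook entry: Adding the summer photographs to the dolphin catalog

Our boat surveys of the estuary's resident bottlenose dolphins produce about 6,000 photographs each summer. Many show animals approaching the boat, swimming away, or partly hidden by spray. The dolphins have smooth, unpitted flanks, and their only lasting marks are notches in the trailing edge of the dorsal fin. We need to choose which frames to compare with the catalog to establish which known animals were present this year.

A notch appears in a photograph as a gap in the fin's outline. As the dolphin turns, that outline foreshortens and small gaps disappear.

Angled frames deserve keeping when animals carry sunken scars, such as healed cookiecutter shark bites, which can show better obliquely. These dolphins have unpitted flanks and all their lasting marks lie on the fin edge, so conventional broadside screening is right.

1. Group frames by surfacing and then by individual, so that each animal's views can be compared.
2. Grade focus, contrast, angle, and fin visibility together, because each affects how faithfully the outline is recorded.
3. Exclude blurred, oblique, and obstructed fins from matching, because a distorted or hidden notch can produce a wrong identity.
4. Select each animal's best close, broadside view of the whole fin. Judge quality independently of how notched the fin is, so that striking animals do not pass on worse photographs.
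5. Have two examiners agree on every match, with at least one conspicuous feature, because different dolphins can carry similar notches.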